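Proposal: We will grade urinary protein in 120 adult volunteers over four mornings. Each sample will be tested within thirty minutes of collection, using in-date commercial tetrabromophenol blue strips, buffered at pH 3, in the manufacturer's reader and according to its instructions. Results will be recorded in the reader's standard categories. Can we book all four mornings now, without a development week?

Review: Sample deterioration is no concern with testing this prompt.

An acidic indicator on a dry support does recall a problem with homemade tests, where a borrowed recipe can respond poorly for reasons not yet understood. On plain filter paper, this dye can give two to three times the slope at pH 4 as at pH 3, and excess buffer can flatten the response. Development time is then well spent.

That problem requires a recipe to have been moved out of its intended format. Your pad, buffer, sample type and reader were validated together, and you are changing none of them. Book the four mornings, use the strips as supplied, and run the manufacturer's routine positive and negative controls each day.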